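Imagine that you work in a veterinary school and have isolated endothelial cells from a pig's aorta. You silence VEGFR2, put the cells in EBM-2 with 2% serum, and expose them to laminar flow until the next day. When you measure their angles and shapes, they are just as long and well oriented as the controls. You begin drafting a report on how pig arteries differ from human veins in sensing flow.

Before you credit the species, look at the bottle. Human umbilical vein cells also tolerate VEGFR2 knockdown in that medium, although shear still phosphorylates the receptor. Put them in M199, with or without growth supplements, and the knockdown impairs both alignment and elongation. Tie-2 is needed either way. The evidence is slim, and it has not been extended to pig cells, so check. Run control, VEGFR2 and Tie-2 knockdowns in both bases, holding serum, shear and donor animal constant. Then test whether the size of the knockdown effect depends on the medium.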